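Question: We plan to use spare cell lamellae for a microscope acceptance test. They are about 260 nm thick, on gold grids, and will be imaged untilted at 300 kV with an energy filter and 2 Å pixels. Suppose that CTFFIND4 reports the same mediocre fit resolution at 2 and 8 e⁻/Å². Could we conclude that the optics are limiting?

Best answer: Your test assumes that whatever survives a longer exposure belongs to the instrument, yet each measurement sums contributions from many depths. When slightly mismatched patterns are added, their fine features cancel, and collecting more signal only records the blur more cleanly.

Here each layer sits at a different defocus, which probably washes out the outer Thon rings. You could therefore fail a perfectly good microscope.

On untilted lamellae, going from about 1 to 9 e⁻/Å² raises the confidence score but barely changes fitted resolution, which tracks local thickness. Your supposed result is thus expected even with sound optics. Measure thickness from a tomogram at each position, plot fitted resolution against it, and repeat on lamellae milled to about 180 nm or less, treating that figure as a starting point. See whether those fits extend further before calling the engineer.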